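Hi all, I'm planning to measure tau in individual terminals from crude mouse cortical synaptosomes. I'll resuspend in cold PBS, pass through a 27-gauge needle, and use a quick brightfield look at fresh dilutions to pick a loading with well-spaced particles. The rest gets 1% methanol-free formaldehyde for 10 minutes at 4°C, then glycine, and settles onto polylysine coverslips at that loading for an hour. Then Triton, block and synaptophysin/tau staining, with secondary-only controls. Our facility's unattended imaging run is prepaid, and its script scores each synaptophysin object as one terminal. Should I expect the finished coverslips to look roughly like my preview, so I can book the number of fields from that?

The preview shows fresh particles in brightfield, whereas the script will count synaptophysin objects that have been fixed, settled, permeabilized and washed. A crude cortical preparation contains myelin, free mitochondria and other debris, and many terminals are near the limit of brightfield visibility. Particles this small also settle slowly, so only an unknown fraction will attach within an hour. The preview therefore gives a weak estimate of terminals per field.

A sparse coverslip would merely require more fields. The more serious risk is clumping after the preview. Synaptosomes tend to aggregate in salt solutions such as PBS, and formaldehyde applied in suspension can crosslink particles that are touching. The needle passage comes before this step, and glycine quenches remaining fixative without separating anything already joined. Mild, cold fixation may limit the effect, but a freshly diluted sample cannot show what happens in the more concentrated stock.

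That matters because the script would score an unresolved cluster as one terminal. Its tau signal would be summed, and one positive terminal could make several negative neighbors count as a single positive object. Additional fields would not remove this bias. Secondary-only controls address nonspecific secondary binding and background, so they would not reveal it either. Methanol damage is excluded by the choice of fixative, and there is no evident reason to change the staining.

Since the run is prepaid and unattended, the finished material needs to be seen first. Carry a small preparation through the entire protocol at the intended concentrations, and inspect a few fields at high resolution, looking for large, lobed or unusually bright synaptophysin objects. If they are predominantly single, separated puncta, calculate the booking from their measured density. If clusters are common, let the diluted, freshly dispersed synaptosomes attach first and fix them on the coverslip, then take the count from that version once it shows separated puncta.

Book the fields from the stained pilot coverslip, using brightfield only to choose a starting dilution.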